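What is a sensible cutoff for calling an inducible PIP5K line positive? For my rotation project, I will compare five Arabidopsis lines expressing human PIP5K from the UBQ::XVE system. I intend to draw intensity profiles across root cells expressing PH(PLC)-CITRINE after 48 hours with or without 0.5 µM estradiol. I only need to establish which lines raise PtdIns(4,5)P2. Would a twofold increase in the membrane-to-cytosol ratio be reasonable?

Scoring PH(PLC) recruitment is the standard move, but in these plants it misses even a massive rise. Your treatment leaves the sensor cytosolic in roots while the seedlings convert much of their PtdInsP into PtdInsP2. Lowering the cutoff will not rescue the screen, and a very active line could fail it.

Call positives from ³²P labeling instead. Every line needs induced and mock groups, each with three replicates of three six-day-old seedlings. Add 10 µCi of ³²P-orthophosphate per sample and label for about 20 hours. Run the extracted lipids on a thin-layer chromatography plate, then quantify PtdInsP and PtdInsP2 by phosphorimaging. Keep dose and timing equal among lines, as both affect the size of the response.

If your project needs microscopy, watch the substrate with PH(FAPP1)-CITRINE. It outlines the plasma membrane in mock roots and loses that outline after induction, which is good qualitative evidence, though not a basis for ranking.

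Count a line as positive when its replicates consistently shift toward PtdInsP2 relative to mock.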